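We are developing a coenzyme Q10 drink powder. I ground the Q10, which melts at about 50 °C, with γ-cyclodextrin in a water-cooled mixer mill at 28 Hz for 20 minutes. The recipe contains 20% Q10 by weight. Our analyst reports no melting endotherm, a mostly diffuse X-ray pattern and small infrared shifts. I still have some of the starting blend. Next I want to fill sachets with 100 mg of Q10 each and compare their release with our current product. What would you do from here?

Hold off on filling sachets until you have an HPLC value for intact Q10. Your recipe tells you only what entered the mill. Even in a cooled jar, each collision briefly heats and shears the trapped powder, which can damage a sensitive, easily melted ingredient. Your analyst's findings could arise from either complexed or partly degraded material.

1. Take three portions of fresh product and three of the starting blend. Extract them away from light with a solvent suited to Q10, and quantify the intact compound against a standard. The blend should return essentially all its Q10 if the procedure works.
2. Work out loading as milligrams of intact Q10 per milligram of powder. Recovery is that loading divided by 0.20, with both on the same moisture basis.
3. Investigate any shortfall by extending the extraction and analyzing washings from the jar and balls. Soft solids can coat the equipment, so a low result need not mean decomposition.
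4. Set the fill of complex to 100 mg divided by the loading you found. This comes to 500 mg only at full recovery.
5. Change the process if much is missing. Overfilling would give customers more cyclodextrin along with any breakdown products. If the mill is your only option, reduce its energy and sample over time to see whether crystallinity vanishes before content drops.
6. Otherwise, prepare small spray-dried and freeze-dried lots and choose by recovery. Spray-drying can be gentle despite its hot inlet, because droplets cool by evaporation and dry within seconds.
7. At the end of the release test, assay both the medium and the residue. Together they should account for the Q10 you added.

Losses of around a third or more are possible with fragile compounds, but the evidence is limited and does not predict what Q10 will do. If your assay confirms 20%, keep the recipe value.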